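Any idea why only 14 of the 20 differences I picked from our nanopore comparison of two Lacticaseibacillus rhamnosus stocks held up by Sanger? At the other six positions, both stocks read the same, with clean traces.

Most likely those six are systematic nanopore errors that were called in one stock but not the other. With clean traces from both, I'd believe Sanger. Closely related stocks have so few real differences that even a handful of errors across a 3 Mb genome makes up a sizeable share of the list.

My first suspect for substitutions is DNA methylation, which can confuse the basecaller and leave a mixture of bases that tips either way in each sample. For small indels, it is homopolymer length. Next comes a comparison artefact, where both stocks differ from the reference but the call was missed or filtered in one. Clair3's --haploid_precise can cause this by dropping well-supported SNPs mislabelled as heterozygous, though how often in your species is uncertain. Finally, reads can be mismapped in repeats such as insertion sequences and rRNA operons. There, check that your primers amplify a unique locus, since Sanger could have read the wrong copy.

The quickest way to tell is to open both BAMs in IGV, colour by strand, and compare the six with a few confirmed sites. Methylation errors usually show mixed bases in both stocks, mostly on one strand and often within a recurring motif. Homopolymer errors show a spread of lengths, and repeats show low mapping quality or odd depth. If both Sanger traces carry the non-reference base, you have a missed call. If you used --haploid_precise, rerun without it and look for a heterozygous call there.

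For the next pass, basecall both datasets with the same current Dorado sup model, map to one close reference, and run Clair3 with --haploid_precise and the matching model. Accepting all heterozygous calls tends to add more errors than it fixes, so add candidate SNPs from BCFtools instead and recount bases at every candidate in both stocks. As a starting filter, require at least 20× depth and about 80% agreement in each stock, with a clear majority on both strands. Mask repeats where mapping is ambiguous or depth is odd, and treat uncertain positions as missing rather than reference. Your 20 tested sites are a useful tuning set, so aim to keep the 14 and lose the six, then confirm a few fresh candidates.

If errors persist, cross-check with polished assemblies, which do better than mapping in some species. A PCR-based library removes the methylation, while Illumina sequencing of both stocks is the better choice for homopolymers or a definitive list.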